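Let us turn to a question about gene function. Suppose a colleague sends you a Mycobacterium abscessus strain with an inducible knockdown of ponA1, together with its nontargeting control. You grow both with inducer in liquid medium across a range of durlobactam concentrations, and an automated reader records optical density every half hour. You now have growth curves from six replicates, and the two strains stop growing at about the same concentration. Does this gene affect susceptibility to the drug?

Most people would compare those curves and say no, but liquid culture can hide this resistance, and an automated reader is still measuring liquid culture. Losing PonA1 can lift the durlobactam MIC over sixteenfold on agar, yet twofold at most in broth. Nobody knows why, and the evidence covers one strain background, so test yours directly. Spot both strains on 7H10 agar containing inducer and doubling drug concentrations up to at least 128 mg/L. Read at five days, and divide the knockdown's MIC by the control's. An independently repeated fourfold rise indicates reduced susceptibility.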